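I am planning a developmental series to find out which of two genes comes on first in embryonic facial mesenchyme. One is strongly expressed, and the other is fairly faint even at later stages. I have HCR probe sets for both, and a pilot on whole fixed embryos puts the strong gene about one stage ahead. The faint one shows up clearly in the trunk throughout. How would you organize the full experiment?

Build it around fresh-frozen sections for both genes. A whole mount can miss the fainter gene's earliest facial expression and create exactly the order your pilot suggests. Trunk staining shows that the probes work, but it cannot establish absence in the face. Raising their concentration will not establish it either.

1. Dissect in cold RNase-free PBS, stage by morphology, and immediately freeze the unfixed heads in OCT on dry ice.
2. Collect consecutive 12–20 µm sections spanning the region.
3. Fix the slides for about 15 minutes in cold 4% paraformaldehyde. Give them five minutes each in 50%, 70%, 100% and fresh 100% ethanol, then rinse in PBS.
4. Prehybridize at 37°C for 10–30 minutes, apply both probe sets at 4–16 nM, and complete the HCR. Put the faint gene in a channel with little autofluorescence.
5. With imaging settings held constant, require signal above adjacent no-probe sections in several embryos.

Above all, revisit the pilot's negative stages and continue earlier until the sections are blank. Report each earliest detection with its preparation, treating a tie as unresolved. The evidence for late detection covers just one gene and region, so your own slides must show whether it applies.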